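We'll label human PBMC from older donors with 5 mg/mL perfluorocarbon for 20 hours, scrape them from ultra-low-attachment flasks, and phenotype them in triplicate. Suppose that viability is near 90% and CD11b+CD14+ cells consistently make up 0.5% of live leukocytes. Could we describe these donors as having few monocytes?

**Best answer:** You would be describing a source from what survives processing, and anything preferentially left behind will look rare. In detergent-free worm extracts, a protein can seem depleted simply because more of it settles with the discarded debris. Replicates repeat the error.

Your labeled monocytes might likewise remain in the flask, or might hide by internalizing CD14. Neither is proven, but normal donors could look deficient.

Overnight labeling can make this fraction roughly 8- to 17-fold smaller despite your flasks, scraping and good viability, so 0.5% is compatible with an unlabeled 6%. Characterize donors using fresh cells. For labeled samples, provisionally expect 5–12% of the frequency in identically cultured unlabeled controls, and check recovery separately using absolute yields, a cold EDTA flask rinse, and CD33 with HLA-DR.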